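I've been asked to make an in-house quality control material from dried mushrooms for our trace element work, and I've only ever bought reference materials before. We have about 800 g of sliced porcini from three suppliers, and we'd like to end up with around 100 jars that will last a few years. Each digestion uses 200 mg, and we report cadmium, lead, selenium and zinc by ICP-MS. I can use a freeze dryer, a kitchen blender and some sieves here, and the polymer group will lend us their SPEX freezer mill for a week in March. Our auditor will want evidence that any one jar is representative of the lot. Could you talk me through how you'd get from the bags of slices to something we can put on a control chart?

I'd make one pooled, finely milled batch, fill 100 jars with about 7 g each, and test ten for homogeneity.

1. Screen each supplier's material first, since lead may be too low to chart usefully. Adjust the blend if needed.
2. Before March, brush off soil, freeze-dry and coarsely blend the slices.
3. Cryomill to pass a 150 µm nylon sieve, regrinding the oversize. Choose the rate first, since the fastest can leave coarser powder that extra milling may not fix. The best rate for mushrooms is uncertain, so compare 8, 10, 12 and 15 impacts per second at your working load and a fixed time, weighing the oversize. Then shorten the time as far as fineness allows. Avoid brass, which adds zinc and lead. Let vials warm before opening, and time an early load to check that a week is enough.
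4. Redry, tumble everything in a half-full plastic drum for several hours, and fill acid-washed jars numbered in order. Seal with desiccant in foil bags and refrigerate.
5. Pick ten jars across the filling order and digest duplicate 200 mg portions in random order. Use one-way ANOVA, aiming for a between-jar standard deviation below 0.3 times your routine method's, and check for filling trends. If it fails, remix. Poor duplicates, likeliest for lead from soil, call for finer milling.
6. Set the chart mean and limits at two and three standard deviations from 20 independent runs, including a certified material to check bias. Correct for moisture using separate portions.
7. Keep five jars frozen and compare annually for stability.

Write this up against ISO Guide 80, which covers in-house QC materials, and your auditor will have the evidence they need.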